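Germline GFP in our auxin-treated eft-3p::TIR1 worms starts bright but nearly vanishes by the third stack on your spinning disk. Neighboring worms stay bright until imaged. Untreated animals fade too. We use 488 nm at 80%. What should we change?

This is photobleaching. Only the worm being imaged fades, and it happens without auxin, so the fix is less light per stack.

1. Reduce 488 nm power to 10 to 20% and start at 100 to 200 ms exposure. Aim for signal clearly above background and adjust the display contrast, since images needn't look bright to be measurable.
2. Find and focus on worms in transmitted light, and avoid lingering in live fluorescence.
3. Take fewer slices, using 1 µm steps through only the nearer gonad arm, and space out the time points.
4. Recover signal with 2 × 2 binning if resolution allows, a high-NA objective, or more gain if the camera is an EMCCD.
5. Check that the laser is shuttered between exposures and during z moves.

Test the settings on an untreated worm by running your full series back to back. Less than about 10% loss after background subtraction is a reasonable target. If it fades more, halve the power again.

If you're measuring depletion, the safest design is one stack per worm, with fresh animals at each time point and identical settings across groups. Your existing first stacks may be usable if focusing exposure was similar. Although meant to be somatic, eft-3p::TIR1 can deplete germline protein in some setups, so check first stacks against tagged worms without TIR1 before calling the germ line spared. For deliberate germline depletion, use a driver such as sun-1p or mex-5p.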